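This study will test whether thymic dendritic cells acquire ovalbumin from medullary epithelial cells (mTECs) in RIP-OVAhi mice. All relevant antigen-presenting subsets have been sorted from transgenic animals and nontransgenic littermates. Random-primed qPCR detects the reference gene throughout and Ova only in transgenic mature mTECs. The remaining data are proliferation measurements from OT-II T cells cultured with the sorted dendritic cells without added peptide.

A hasty transfer claim would misidentify the source if the dendritic cells made Ova themselves. That concern arises in RIP-mOVA, where the same promoter gives qPCR signal across several subsets, possibly through antisense RNA, and each strand needs measuring.

Here, our own line shows signal only in mature mTECs. Random priming covers both strands, so there is no dendritic cell signal to resolve. We will accept the ordinary qPCR, compare proliferation induced by transgenic and littermate dendritic cells, and interpret a transgene-dependent response as acquisition of this secreted antigen.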